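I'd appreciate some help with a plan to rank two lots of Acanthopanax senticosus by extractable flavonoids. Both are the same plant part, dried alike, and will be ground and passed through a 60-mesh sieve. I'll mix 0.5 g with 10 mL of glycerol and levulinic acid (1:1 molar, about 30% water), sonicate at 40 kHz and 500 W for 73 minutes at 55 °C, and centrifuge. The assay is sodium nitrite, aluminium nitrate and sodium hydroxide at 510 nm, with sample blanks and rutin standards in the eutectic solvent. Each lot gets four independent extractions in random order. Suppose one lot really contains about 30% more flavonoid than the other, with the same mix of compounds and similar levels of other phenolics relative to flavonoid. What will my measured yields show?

The nitrite, aluminium and alkali reaction responds strongly to catechol groups, so chlorogenic acid and related phenolics in Acanthopanax will be counted along with flavonoids. That could reverse a ranking if the lots had different phenolic profiles. Yours have the same mix, with other phenolics scaling with flavonoid, so the extra colour multiplies both results by about the same factor and cancels from their ratio.

Your measured yields should therefore rank the lots correctly, with the richer one about 30% higher. Matching the tissue, drying, particle size and extraction should give similar fractional recoveries, and 20 mL of solvent per gram is unlikely to approach saturation. If replicate extractions vary by roughly 5%, four per lot will resolve that gap comfortably.

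Dilute extracts and standards identically, enough to stay in the linear range and for the sodium hydroxide to exceed the levulinic acid. Report the results as milligrams of rutin equivalents per gram of dry material, since the absolute values are specific to this assay while the comparison between lots is sound.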